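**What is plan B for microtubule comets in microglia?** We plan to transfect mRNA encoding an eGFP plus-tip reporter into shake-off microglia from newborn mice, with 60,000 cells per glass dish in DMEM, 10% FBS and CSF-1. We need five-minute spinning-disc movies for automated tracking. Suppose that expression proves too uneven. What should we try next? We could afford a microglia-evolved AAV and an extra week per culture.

**Best answer:** Your fallback jumps from one workaround to another, leaving the ordinary tool untried. This often happens once a cell is labelled difficult: failures with certain reagents in certain settings come to stand for all of them, and workable options never reach the bench.

The option being skipped here is off-the-shelf AAV. Poor transduction of microglia elsewhere doesn't settle what each capsid does on neonatal cells in serum, and your extra week may overstate the wait threefold or more.

Try single-stranded AAV-DJ, also sold as AAV2/DJ, with CBh driving the reporter. In cultures like yours it can produce faint, homogeneous expression within two days, with no detectable induction of inflammatory markers. Not every lab has the same success, and the reason isn't known, so treat the first round as a test.

Aim for 5 × 10^4 genomes per cell, or 3 µL per dish at 10^12 genomes/mL, and set up 1 µL and 9 µL dishes beside it. Check virus-only against untreated cells by qPCR for Nos2, Ptgs2 and Il1b, including an LPS control. Image two days after dosing and within four of plating, and count the green cells. Faint signal suits tracking, so choose the lowest dose that gives discrete comets, and buy the evolved capsid only if none does.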